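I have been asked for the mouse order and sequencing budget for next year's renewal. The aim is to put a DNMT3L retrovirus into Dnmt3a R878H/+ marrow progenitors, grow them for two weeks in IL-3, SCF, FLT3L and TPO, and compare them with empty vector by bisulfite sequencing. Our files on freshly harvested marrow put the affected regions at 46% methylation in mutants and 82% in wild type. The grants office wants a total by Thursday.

Before costing anything, I need to predict where the empty-vector cells will be on day 14. R878H/+ cells keep some DNMT3A activity despite the dominant-negative allele, and they partly remethylate on their own in culture, probably because DNMT3A expression stays high. A budget built on the fresh 36-point gap would buy too few mice.

My expected control is C = M + f(W − M), where M and W are the fresh mutant and wild-type means and f is the share of the gap that culture closes. With no pilot, I will try 0.25 to 0.5, giving 55% to 64%. DNMT3L should reach about wild type at best, so I will power for a difference of no more than 18 points. At equal variance, sample size scales by 1/(1 − f)², which means about four times the animals and libraries.

That range is only a guess, and the drift itself rests on few replicates. My first budget line will therefore be a full two-week empty-vector pilot, so that I can revise the order once I know f.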